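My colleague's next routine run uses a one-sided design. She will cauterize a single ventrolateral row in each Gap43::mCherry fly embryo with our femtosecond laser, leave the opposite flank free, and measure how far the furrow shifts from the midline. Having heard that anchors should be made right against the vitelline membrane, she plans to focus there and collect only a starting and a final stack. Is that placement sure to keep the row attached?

No, it is not sure to, although it is the right placement. In gastrulating Drosophila, a row at the interface of epithelium and vitelline membrane can hold until the mesoderm is in. A row 2–5 μm deeper puts up resistance and then comes off. Support for this consists of operators' experience rather than paired tests. Fusion to the stationary membrane is one possible explanation, and local pulling and cell damage offer another account of release. Ectoderm can also tear away beside a burn.

The weakness in her plan is therefore the two-stack schedule. A small furrow shift could mean either that one-sided restraint has little effect or that restraint ended early, and a final image cannot reliably separate the two.

She should keep her chosen depth, make the row before furrowing, and reset focus as she advances over the curved surface. She should replace the two stacks with imaging every 15–20 s, read kymographs for slipping or tearing, and measure furrow displacement over the period when the row demonstrably holds.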